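Three chains of the blood protein ANGPTL3 must assemble before it can inhibit endothelial lipase. Serum seems to carry mostly lone chains, and a routine antibody assay responds to both forms, making the active pool look too large.

Pellets from mildly extracted mitochondria can also promise too much. Alongside resistant protein aggregates, they hold easily dispersed matter, possibly leftover membrane, which a sonicated duplicate reveals. Both readouts lump the wanted form together with others until something separates them.

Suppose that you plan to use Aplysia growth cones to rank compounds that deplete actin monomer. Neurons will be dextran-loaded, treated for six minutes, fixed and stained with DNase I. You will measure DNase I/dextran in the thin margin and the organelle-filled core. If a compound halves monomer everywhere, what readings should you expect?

A readout with several sources falls less than its target does if the other sources persist. Filament pointed ends and mitochondria bind DNase I, padding this signal as lone chains and loose matter pad the others. Expect less than a halving, particularly in the core, where limited evidence places the greatest residual. You could underrate the compound, and would probably understate peripheral enrichment too.

As with the pellet, a separately treated duplicate exposes the extra material, although here the part that washes away is the part you want.

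1. Set up two sister groups of about twelve cones for every treatment.
2. Fix one before permeabilizing. Extract the other alive for 3–5 minutes in stabilizing buffer at about 1000 mOsm, containing 1% Triton X-100 and 10 µM each of phalloidin and taxol, then wash and fix.
3. Stain both with 5 µg/mL DNase I, image identically and subtract background.
4. Divide extracted by fixed-first DNase I intensity for each region, and report these fractions with the uncorrected ratios.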